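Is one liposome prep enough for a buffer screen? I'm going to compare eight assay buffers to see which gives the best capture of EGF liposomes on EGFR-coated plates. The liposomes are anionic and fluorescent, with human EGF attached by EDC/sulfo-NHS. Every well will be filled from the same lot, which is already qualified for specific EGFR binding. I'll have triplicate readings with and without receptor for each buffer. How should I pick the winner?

The first thing most people would do is subtract the background for each buffer and compare what remains. Go ahead and do exactly that.

Your coupling chemistry deserves a second thought when different protein variants are being compared. For some viral receptor-binding domains on anionic liposomes, it can remove the signal of a variant that otherwise works, which is why variant panels are better attached through a shared biotinylated Avi-tag. You have a single ligand, and the very lot you will use is known to bind its receptor. The conjugate is identical across your eight conditions, so there is nothing to retag or requalify.

Keep the lipid concentration, incubation time, washing and reader gain constant. For each buffer, calculate specific signal as the mean with receptor minus the mean without it. Also divide the first mean by the second, so that a buffer which makes everything sticky does not win on brightness alone. Pick the buffer that combines strong specific signal with a high ratio and tight triplicates, and keep using your current lot.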